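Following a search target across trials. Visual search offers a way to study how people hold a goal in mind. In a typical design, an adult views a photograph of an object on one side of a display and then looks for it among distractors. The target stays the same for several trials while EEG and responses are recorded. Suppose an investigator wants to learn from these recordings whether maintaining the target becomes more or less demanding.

Repetition in this task shortens response times, reduces errors and shrinks contralateral delay activity (CDA), a measure of visual working memory storage. It also makes the generally negative voltage at 475–700 ms less negative. Convention labels that interval the late positive component and equates higher values with heavier load. Yet electrodes register summed sources, and a fading negativity can mimic an increasing positivity.

Analysis therefore begins with polarity at Fz, Cz and Pz and with scalp maps for each kind of stimulus. Relative to a 200 ms pre-cue baseline, compute mean voltage for the N2 (Cz, 200–250 ms), the N400 (350–450 ms) and the late interval (Cz, 475–700 ms). Separation matters because the N400 is itself most negative on first viewing. Contrast presentations 1, 2, 3–4 and 5–6.

The decisive evidence comes from behaviour and CDA, the contralateral-minus-ipsilateral difference at PO7/8 and P7/8 across 300–1000 ms. Present the late rise as a change in voltage, and treat improving performance with declining CDA as strong evidence against increasing demand.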